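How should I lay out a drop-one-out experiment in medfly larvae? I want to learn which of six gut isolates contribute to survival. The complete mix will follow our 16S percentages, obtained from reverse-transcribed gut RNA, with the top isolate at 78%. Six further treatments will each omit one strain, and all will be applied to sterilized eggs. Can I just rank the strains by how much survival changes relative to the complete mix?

That ranking depends on a sound complete mix, so rebuild yours from DNA first. The 78% reflects rRNA per cell as well as cell number, and that isolate may be much less common in the gut. Oversupplying it could push survival below germ-free levels. Removing it would then rescue the larvae, and you would label a normal resident harmful because of your recipe.

Sequence 16S from bead-beaten DNA of replicate gut pools. Give each isolate its mean abundance divided by the total for those included, adding members if the leader far overshoots its surveyed range. Combine cultures at matched viable density in nutrient-free buffer, with the dose taken from plate counts of the normal larval diet.

DNA recipes have limited support and results are inconsistent across labs. Check yours for survival and weight against both natural-community and germ-free dishes, and culture the survivors' guts. Once it performs like the natural community, run the omissions with dishes as replicates. Keep both controls, and remember that each omission also changes the remaining shares.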